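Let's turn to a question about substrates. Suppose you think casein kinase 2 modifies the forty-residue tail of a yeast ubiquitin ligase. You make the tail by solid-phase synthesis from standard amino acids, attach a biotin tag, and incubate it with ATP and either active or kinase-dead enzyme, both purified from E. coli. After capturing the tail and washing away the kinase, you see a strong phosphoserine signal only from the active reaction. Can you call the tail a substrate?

Ask where the substrate came from. When it is made in bacteria, host kinases can fill its sites beforehand and hide your kinase's effect, so you strip it with phosphatase and then rephosphorylate it. But here only the kinase came from bacteria. The tail was assembled chemically from ordinary amino acids, so it started with no phosphate to strip. Go ahead with the usual comparison: divide each phospho-signal by the amount of captured tail, and compare active with dead. Yes, the tail is a substrate in vitro. What happens in yeast needs its own experiment.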